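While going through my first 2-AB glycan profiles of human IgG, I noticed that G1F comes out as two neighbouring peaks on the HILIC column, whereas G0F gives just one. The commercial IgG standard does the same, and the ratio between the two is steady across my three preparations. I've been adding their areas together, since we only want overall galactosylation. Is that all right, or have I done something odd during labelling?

Yes, adding them is right, and your labelling is fine. G1F has two positional isomers, with its single galactose on either the α1,6 or the α1,3 arm, and HILIC separates them. The α1,6 form elutes first and is normally the larger peak in human serum IgG. G0F has no galactose to place, so it gives one peak.

For overall galactosylation, I'd do the following:

- Integrate the pair the same way every time, using a common baseline and a vertical drop at the valley. Valley-to-valley integration loses area when the peaks overlap.
- Report G0F, summed G1F and G2F as percentages of their combined area. Each glycan carries one 2-AB label, so fluorescence areas give molar proportions without response factors.
- If you want a single figure, calculate 100 × (0.5 × G1F + G2F) / (G0F + G1F + G2F). This is the percentage of arms carrying galactose among those glycans.

State the formula in your methods, because it leaves out sialylated, bisected and afucosylated species. If you need a figure for the whole profile, include those too, counting sialylated arms as galactosylated.

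Keep running the commercial IgG with each batch. The valley between the two G1F peaks is a handy column check, since it starts filling in as resolution deteriorates.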